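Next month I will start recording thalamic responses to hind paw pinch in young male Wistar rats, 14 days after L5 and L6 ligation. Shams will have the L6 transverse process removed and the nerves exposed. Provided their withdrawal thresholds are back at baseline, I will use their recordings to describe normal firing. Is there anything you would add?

I would add age-matched naive rats. Pinch exceeds threshold, and at day 14 at least some shams like yours overrespond to above-threshold force on the operated side, without detectably altered thresholds or weight bearing. This isn't seen in every laboratory, so test your cohort.

Before surgery and before recording, film all groups' reactions to above-threshold filaments with their backs hidden. Grade them blind from 0 for nothing to 4 for licking or biting, then compare signed changes between shams and naives. Record from both groups, treating the shams as surgical controls.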